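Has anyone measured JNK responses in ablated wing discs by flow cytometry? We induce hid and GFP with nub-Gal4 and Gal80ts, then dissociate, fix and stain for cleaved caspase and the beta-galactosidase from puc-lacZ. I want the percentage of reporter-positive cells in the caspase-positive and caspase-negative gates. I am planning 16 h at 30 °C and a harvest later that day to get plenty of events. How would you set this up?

Start with just 6 h at 30 °C followed by 6 h at 18 °C, and pool more discs to get your events. A cytometer, like a microscope, sees only the reporter remaining at fixation. After 16 h plus recovery, many dying cells will have lost theirs, so your percentages could falsely assign the response to survivors. Harvesting immediately after the short pulse fails too, because caspase activation precedes the reporter by hours.

Those times come from qualitative imaging with another driver, so pilot harvests at 0, 6, 12 and 24 h of recovery. Set the reporter threshold with identically shifted discs lacking hid. If the caspase gate fills while lacZ stays at baseline, wait longer before harvesting. If death is abundant and lacZ appears only in the caspase-negative gate, reduce the heating time.

Check some intact discs as well, because dissociation and debris gates can discard dying cells. Split the survivors by GFP, too. Those inside the driver domain expressed Hid themselves, so their signal does not establish communication from dying cells.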